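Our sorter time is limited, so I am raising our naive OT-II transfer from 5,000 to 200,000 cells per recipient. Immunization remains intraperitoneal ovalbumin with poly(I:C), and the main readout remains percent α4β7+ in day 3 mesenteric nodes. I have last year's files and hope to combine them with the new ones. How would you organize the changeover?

Day 3 α4β7+ fractions are higher after large OT-II transfers, the reverse of what competition for dendritic cells predicts, so keep the datasets separate. First run 5,000, 50,000 and 200,000 cells side by side, immunized alike, and collect nodes on days 3 and 5. Subtract the lowest dose's percentage from each of the others, with confidence intervals. Expect agreement by day 5, but that does not validate day 3. Use the fewest cells that give adequate counts. If you must scale up, retain a 5,000-cell node control and call the early result dose-dependent.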